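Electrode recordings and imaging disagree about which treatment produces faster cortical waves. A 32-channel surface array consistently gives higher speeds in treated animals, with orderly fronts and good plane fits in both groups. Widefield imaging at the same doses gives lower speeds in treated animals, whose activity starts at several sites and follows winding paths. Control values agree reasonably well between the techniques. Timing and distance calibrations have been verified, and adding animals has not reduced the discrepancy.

The likeliest explanation is that treatment fragments the waves and the array overestimates their speed. Sparse, spatially blurred sampling averages arrival-time gradients that point in different directions. They partly cancel, and since speed is the inverse of the gradient's magnitude, slow, winding activity can look like a fast plane wave. Good plane fits and more animals therefore can't exclude this bias. Controls agree because a single front suits both methods.

You can test this with existing data. Downsample the movies in steps to the electrode spacing, rerun wave detection each time, and plot speed and planarity against spacing for each group. Then blur the original movies to approximate electrode pickup, sample them at the 32 positions, and run the array analysis. If treated animals now look faster, sampling and fitting are enough to produce the reversal. In that case, report the ranking as scale-dependent, measure local speeds at full resolution, excluding origins and collisions, and report source number and path tortuosity separately.

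Imaging isn't ground truth either, so if a discrepancy remains at matched spacing, consider these:

- The methods may follow different events. Surface potentials mainly reflect synaptic currents, including distant ones, while calcium signals are slower and depend on the labeled cells. Match event criteria and try a spatial Laplacian on the array data.
- Treatment may distort optical timing through amplitude or blood flow. Time each pixel at half its own peak, correct for hemodynamics, and check that the ranking survives a second onset detector.

Simultaneous recording in a few animals is the fallback, and also removes differences in preparation and brain state. For now, I wouldn't conclude that treatment speeds propagation.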